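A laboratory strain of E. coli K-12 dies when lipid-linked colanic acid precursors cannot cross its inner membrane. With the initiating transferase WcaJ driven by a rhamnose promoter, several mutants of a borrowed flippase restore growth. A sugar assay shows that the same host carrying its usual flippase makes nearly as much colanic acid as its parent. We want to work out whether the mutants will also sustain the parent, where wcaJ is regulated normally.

Take a simple, untested model in which output equals min(S, F, D), for precursor supply S, flipping capacity F and downstream capacity D. With the usual flippase, F is large, so output equals min(S, D). Very different supplies can then give similar outputs.

Survival instead requires F to exceed a threshold that rises with S. The assay measured neither that threshold nor any mutant's F, so most mutants could still fail in the parent.

Therefore, install every mutant under native wcaJ control, protected by an induced copy of the usual flippase. Withdraw inducer and score growth.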